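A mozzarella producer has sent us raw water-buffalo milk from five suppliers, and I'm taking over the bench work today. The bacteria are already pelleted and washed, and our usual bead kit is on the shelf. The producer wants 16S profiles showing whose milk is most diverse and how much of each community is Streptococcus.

I'll digest before beating, with lysozyme plus mutanolysin for 30 minutes at 37 °C, then proteinase K for 30 minutes at 55 °C. In cow milk, beads alone give lower Streptococcus and Staphylococcus shares and Shannon diversity despite healthy yields. Beating harder isn't necessarily more accurate, so I'll try gentle and hard settings on a whole-cell mock of those genera, Gram-negatives and Corynebacterium, keeping whichever best matches its known makeup. Labs report mixed results, and buffalo milk may differ, so I'll also compare replicate profiles with and without enzymes.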